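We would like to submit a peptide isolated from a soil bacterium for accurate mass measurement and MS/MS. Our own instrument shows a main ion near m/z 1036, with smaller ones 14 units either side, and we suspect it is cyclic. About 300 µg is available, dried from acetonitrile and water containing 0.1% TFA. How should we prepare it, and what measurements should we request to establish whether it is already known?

Submit about 20 µg dried in a glass vial and freeze the rest. The facility can dissolve it in methanol and dilute to roughly 1 µg/mL for LC-MS with 0.1% formic acid. Mention the TFA, although traces rarely need removing.

Request positive-ion electrospray accurate mass within 5 ppm, plus stepped-energy MS/MS on the protonated and sodiated ions of each homologue.

Your pattern strongly suggests surfactins, whose C15 form gives [M+H]+ at 1036.690 and [M+Na]+ at 1058.672. Look for 14.016 spacings and a fragment near m/z 685.45. Run a commercial surfactin standard alongside, and search GNPS and the Natural Products Atlas.

If it differs, mild base hydrolysis adding 18.011 supports a lactone ring and simplifies sequencing. Routine MS/MS will not settle leucine versus isoleucine, chain branching or stereochemistry.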